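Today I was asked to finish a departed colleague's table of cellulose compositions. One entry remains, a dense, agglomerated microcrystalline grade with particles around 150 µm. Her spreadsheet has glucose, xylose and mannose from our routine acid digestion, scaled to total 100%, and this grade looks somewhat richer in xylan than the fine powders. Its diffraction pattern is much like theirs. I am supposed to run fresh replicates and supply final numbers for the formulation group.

Repeating her run could simply reproduce an error. Coarse agglomerates may not dissolve fully after the usual hour in strong acid, probably because it penetrates the packed cellulose slowly. Glucose comes out low, and scaling to 100% turns that loss into apparent extra xylan. Similar diffraction patterns cannot exclude this. I need a longer swell and a balance against what I weigh.

1. I will ball-mill the powder to break the agglomerates and then dry it.
2. I will accurately weigh about 5 mg per tube, in triplicate, and wet it completely with 50 µL of 72% (w/w) sulfuric acid.
3. I will leave it for four hours at room temperature with occasional mixing. I won't use the 30 °C bath, since I can't assume the sugars tolerate that for so long.
4. I will carefully add 1.45 mL of water and autoclave at 121 °C for an hour, together with sugar recovery standards.
5. I will centrifuge, note any pellet and measure the sugars in the liquid.
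6. I will calculate each polymer's percentage as 100 × concentration × hydrolysate volume × dilution factor × anhydro factor ÷ (dry mass × fractional recovery of its standard). The factor is 0.90 for glucose and mannose and 0.88 for xylose.

The four-hour figure rests on little evidence, and it is unclear how much of the benefit comes from milling. I'll therefore swell a parallel set for one hour and carry along an easily digested powder. If the longer swell raises glucose while xylose and mannose hold level, the short one was insufficient. I don't expect xylose to drop, but a drop would indicate degradation.

My totals ought to approach 100%, though they could stop 6–7% short even now. I'll test for lignin and extractives before calling the remainder cellulose, and the table will get a column for unaccounted mass.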